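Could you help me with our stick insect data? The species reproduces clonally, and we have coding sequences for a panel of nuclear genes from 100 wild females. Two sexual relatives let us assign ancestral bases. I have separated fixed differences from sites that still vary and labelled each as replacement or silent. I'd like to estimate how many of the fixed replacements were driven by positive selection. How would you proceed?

Your data arise from genomes that are inherited whole. When a beneficial mutation spreads, any mildly harmful replacements in that clone rise with it, pass through high frequency and fix. Nearly fixed variants therefore tell you how much harmful change gets through. Trimming to the familiar 15–75% range loses that information and tends to exaggerate positive selection, so let the data choose your range.

First, tally replacement variants, pA(i), and silent variants, pS(i), whose derived allele occurs in i of your n sequences. Call frequencies below 15% low, 15–75% medium, and anything higher but unfixed high.

Second, obtain R = ΣpA/(ΣpS + 1) for each band and for all polymorphisms together. Average i × pA(i) over every i in a band, counting zeros, to get WA. Do likewise with pS for WS.

Third, work out D1 = R(low) − R(medium), D2 = WA(medium) − WA(high), and D3 = 2WA(high) − WA(medium) − WS(high) × R(all). Resample complete sequences, taking percentile intervals for D1 and bias-corrected accelerated intervals for the others.

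Fourth, calculate a = kA − kS × R, where kA and kS are fixed replacement and silent differences. Do this for the medium band, then for medium and high pooled, and report both with their counts.

Finally, pick your main estimate:

- Take the pooled one if D1 is clearly above zero and the medium estimate is positive, since hitchhiking is then likely. Be less confident if D3 is large too.
- Take the medium one if D1 is around zero, D2 negative and D3 positive. Rival beneficial clones are lingering at high frequency and would depress the pooled figure.
- Suspect both are much too low if D2 is strongly negative and D3 is not positive, whatever D1 says. That suggests background selection. Asymptotic McDonald–Kreitman extrapolation may help, though it won't correct for beneficial polymorphisms.

This guidance rests on simulations without recombination, selection on silent sites or changing population size. Check your population's history, because a bottleneck might imitate competing clones.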